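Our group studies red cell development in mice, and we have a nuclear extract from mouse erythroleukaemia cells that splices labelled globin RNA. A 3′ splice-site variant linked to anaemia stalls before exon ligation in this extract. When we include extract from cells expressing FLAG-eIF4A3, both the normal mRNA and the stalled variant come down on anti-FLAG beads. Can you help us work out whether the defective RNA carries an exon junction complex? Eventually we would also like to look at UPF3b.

Find out whether the variant stays on the beads in 1% Empigen BB. An ordinary pulldown cannot settle your question, because eIF4A3 can accompany a stalled spliceosome without having closed around the RNA. Empigen disrupts that association. Once eIF4A3 has closed and MAGOH–Y14 has secured it, the complex tolerates the detergent with no UV treatment. Y14 therefore works as a bait too, despite its indirect attachment.

First, make additional normal and variant transcripts with first exons of about 15 nucleotides. These lack the deposition site, which lies 20–24 nucleotides upstream of the junction. Include an intronless control.

Next, splice each RNA for roughly two hours with wild-type FLAG-eIF4A3, FLAG-Y14 or tag-only extract. Supply these at the outset, as there is little exchange after assembly.

Set aside input and make two equal aliquots. Capture and wash the first in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. For the second, keep 1% Empigen in that buffer from binding through the last wash.

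Then treat with proteinase K, purify the RNA and resolve it beside 12% of an aliquot's input. To obtain each band's recovery, subtract tag-only background, divide by its input signal and multiply by 0.12.

The variant carries a deposited complex if both baits retain it in Empigen and the controls behave. Normal mRNA should survive with both baits, whereas the short-exon variant should need eIF4A3 and mild buffer. Short-exon mRNA and intronless RNA should be near background everywhere. If your full-length variant behaves like its shortened version, you have evidence of recruitment only.

This pattern is known qualitatively from one substrate family in human extracts, so check your mouse system by comparing normal mRNA yields between buffers. Test UPF3b separately, because a later-joining factor may wash off an intact core.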